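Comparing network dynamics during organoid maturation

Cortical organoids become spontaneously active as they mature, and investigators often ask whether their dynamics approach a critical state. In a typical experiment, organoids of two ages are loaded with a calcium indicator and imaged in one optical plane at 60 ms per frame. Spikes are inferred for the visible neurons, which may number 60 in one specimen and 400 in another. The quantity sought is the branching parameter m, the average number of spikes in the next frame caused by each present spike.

The standard estimator is multistep regression. Spikes are totalled per frame to give A(t), the slopes r_k of A(t+k) on A(t) are calculated, and r_k = b·m^k is fitted over several autocorrelation times of a stationary recording.

Losing spikes at random changes only b, which suggests that all available neurons can safely be used. An optical plane, however, samples a fixed set of cells, and each frame merges their successive spikes. Under both conditions together, m itself can be underestimated, severely with fewer than about 100 neurons. Sparsely labelled organoids may then seem less mature.

The analyst should therefore construct a curve of m against neuron count for each organoid by refitting many random subsets. One count in the level region is chosen without knowledge of age, and every specimen is represented by its mean estimate at that count. Specimens with fewer cells are excluded and reported by age.

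A provisional minimum is 125 neurons, but this derives from one model, and matching is itself an untested precaution. Conclusions should be checked at other common counts, and estimates read as probable lower bounds.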